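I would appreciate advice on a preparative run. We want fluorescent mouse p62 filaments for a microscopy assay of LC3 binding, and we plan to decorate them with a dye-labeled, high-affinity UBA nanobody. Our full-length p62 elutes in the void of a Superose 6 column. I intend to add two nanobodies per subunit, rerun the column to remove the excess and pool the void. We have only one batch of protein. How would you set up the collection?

Elution position reflects the size of the whole particle, so it depends far more on how many p62 subunits stay together than on a 13 kDa passenger. A UBA nanobody can disrupt the oligomers even though their PB1 domains are intact. Your void pool could be nearly empty, with labeled p62 eluting much later.

Use a small aliquot first. Run wild type, an assembly-defective PB1 mutant equivalent to K7A/D69A, and nanobody separately. Then titrate nanobody against fixed p62 up to your intended excess, with free nanobody well above the dissociation constant. Keep every fraction from the void through the free-nanobody peak, paying most attention to those at and just before the mutant's position.

Check gels for full-length p62, because late fluorescence could simply be unbound nanobody. If intact p62 has moved there, confirm filament loss by counting large particles in negative stain, and switch to another binder or direct dye labeling. Disruption is established for only one nanobody. If yours leaves p62 in the void with filaments intact, scale up as planned.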